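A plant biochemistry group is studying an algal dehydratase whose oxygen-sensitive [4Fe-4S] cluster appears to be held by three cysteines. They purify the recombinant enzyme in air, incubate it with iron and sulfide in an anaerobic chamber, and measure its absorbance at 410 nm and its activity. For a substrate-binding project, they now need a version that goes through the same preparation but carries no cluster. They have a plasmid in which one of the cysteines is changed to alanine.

Make the triple alanine variant your candidate control, and compare it with the singles and doubles both before and after reconstitution. The reason follows from how the signal arises.

Absorbance at 410 nm roughly tracks bound cluster, while absorbance at 280 nm mainly tracks protein. Their ratio therefore approximates cluster per protein, giving:

Relative occupancy = (variant A410/A280) / (wild-type A410/A280).

Occupancy reflects both loading and loss. In cells and during purification in air, a site missing one ligand holds its cluster poorly, so the ratio falls, perhaps by half. Reconstitution removes oxygen and supplies excess iron and sulfide, which probably lets even a weak site fill. Since wild type cannot be more than full, the spectra converge. If the refilled site still works, around two-thirds of the activity can remain, and the intended blank is a functioning enzyme. Removing more ligands leaves less of a site to refill.

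This reasoning gives the procedure.

1. Make all three singles, all three doubles and the triple, and check their folding.
2. Match air exposure, scan immediately after purification, and calculate relative occupancy.
3. Reconstitute identically, desalt, and scan at matched concentrations. Use the triple to measure nonspecific absorbance.
4. Assay equal protein amounts on a shared axis, with enough replicates to resolve a 30% decrease. Titrate enzyme and time, and raise variant loading only if a pilot gives little signal.
5. Replace any nearby cysteine alone and with its neighboring ligand. A sharp extra loss suggests that it substitutes.
6. Look for progressive loss from singles to triple, and confirm cluster type by iron and sulfide analysis and EPR.

Evidence for this tolerance is limited, and one substitution does inactivate many iron-sulfur enzymes. The paired spectra and assays will show how this dehydratase behaves in vitro, though they cannot establish its function in the alga.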